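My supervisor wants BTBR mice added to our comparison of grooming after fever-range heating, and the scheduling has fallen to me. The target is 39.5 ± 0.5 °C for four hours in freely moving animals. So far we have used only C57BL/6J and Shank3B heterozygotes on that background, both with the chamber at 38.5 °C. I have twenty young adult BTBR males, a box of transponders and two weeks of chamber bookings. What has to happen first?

First I need to find out what air temperature BTBR requires. Our two existing lines share a background, so their agreement says little about an unrelated strain.

A mouse levels off at the chamber temperature plus a gap. That gap is around 1 °C for C57BL/6J at our setting, whereas C58/J sits about 6 °C above a 33.5 °C chamber and goes beyond 40 °C in ours. I don't know where BTBR falls. Home-cage readings won't tell me, since C58/J is actually the cooler of those two at rest.

I'll implant three mice, allow at least three days, and clear the stopping rules with our vet. Then I'll begin at 33.5 °C and check them every five minutes, relaxing to twenty once they are stable. Each time they flatten out too low, I'll add 0.5–1 °C. I won't calculate one big jump, because the gap may change with the setting. Nearing 40 °C means turning down, and 40.5 °C or distress means removing and cooling that animal.

I'll book the grooming experiment once one setting keeps each mouse in range for a whole session.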